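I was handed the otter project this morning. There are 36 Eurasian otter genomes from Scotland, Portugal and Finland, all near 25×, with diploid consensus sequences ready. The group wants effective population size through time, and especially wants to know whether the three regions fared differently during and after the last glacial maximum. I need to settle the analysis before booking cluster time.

I should fit every otter in PSMC under three interval patterns and pick the least spiky result animal by animal. The `-p` strings are `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. That makes 108 jobs with otherwise identical settings.

It is tempting to split the first interval for everyone, since that is the standard cure for a false recent peak. But the cure can cause the same symptom, so I could repair one otter while damaging the next. Nor can I drop the unsplit run, because the other two might agree on a peak that splitting produced.

Once the jobs finish, I'll overlay each animal's trio and look for one recent interval sticking far up. If any pattern gets rid of it, I'll regard it as a likely artifact. To rank runs, I'll divide each recent interval's Ne by that of its taller neighbor and prefer the run whose worst ratio is lowest. I have no validated threshold for this. Where all three are clean, I'll stay with unsplit. I mustn't penalize wide humps or favor a curve for matching the glacial story.

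Next I'll verify that the older history matches across patterns and that otters from one region resemble each other, then bootstrap each under its chosen pattern. A lone spike that survives all three leaves its period unresolved. Only persistent features covering several intervals merit talk of growth, structure or admixture. Adjusting mutation rate or generation time would merely rescale the axes.

My report will show the chosen curves, my rule and each otter's pattern, with the remaining runs in a supplement. Any recent Scottish–Finnish contrast must also show up when both use the same pattern.

The evidence behind this is limited, and the smoothest curve could still be wrong. I'll compare the younger end with SMC++ and draw no PSMC conclusions about the last thousand or so generations.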